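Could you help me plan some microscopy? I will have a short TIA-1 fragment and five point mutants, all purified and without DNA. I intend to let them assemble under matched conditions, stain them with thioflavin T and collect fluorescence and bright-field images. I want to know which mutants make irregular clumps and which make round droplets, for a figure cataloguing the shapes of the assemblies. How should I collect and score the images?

Your microscope is the right tool. Trouble arises when appearance is used to decide whether or when amyloid has formed. Full-length TIA-1 with single-stranded DNA makes fibrils with no visible change in its droplets, and droplets of a short fragment can stay round with fibrils inside. Your figure is about shape itself, though, which you can observe directly.

1. Run the unmutated fragment beside the mutants in every session, at the same concentration and age, so that the comparison is fair.
2. Fix the acquisition settings and avoid saturation, which can obscure outlines. Use bright field to catch any objects that stain weakly.
3. Choose field positions in advance, so that striking clumps don't attract more than their share of pictures.
4. Define "round" and "irregular" before scoring, and hide the sample names while you score.
5. Repeat with independent preparations, and give the fraction of objects in each class for every construct.

Go ahead with imaging alone, and label the panels "round droplets" or "irregular clumps" according to what you see.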